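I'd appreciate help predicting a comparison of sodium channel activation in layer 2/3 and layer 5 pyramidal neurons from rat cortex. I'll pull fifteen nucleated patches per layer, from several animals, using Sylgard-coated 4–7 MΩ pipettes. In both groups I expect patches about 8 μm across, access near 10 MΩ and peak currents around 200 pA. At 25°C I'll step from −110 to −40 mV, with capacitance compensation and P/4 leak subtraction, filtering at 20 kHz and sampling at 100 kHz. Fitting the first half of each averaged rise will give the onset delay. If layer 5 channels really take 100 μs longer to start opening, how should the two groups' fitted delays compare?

My first question is how quickly the membrane reaches −40 mV, since charging could masquerade as gating delay. An 8 μm sphere has about 200 μm² of surface, giving roughly 2 pF. Through 10 MΩ, that charges with a time constant near 20 μs, so settling takes around 60 μs. Cancelling the capacitive transient does not itself speed this up, and the filter adds another few tens of microseconds. These lags matter for absolute delays, but both groups share them. To erase 100 μs, one group would need a charging time several times the other's, whereas a 20% mismatch would contribute only around 10 μs.

Next I wonder whether the handling treats the layers differently. Cured Sylgard lowers pipette capacitance and does not normally contact the patch. Suction and excision can shift sodium channel gating, but equally sized patches pulled the same way should experience similar shifts. The P/4 pulses are only 17.5 mV, so from −110 mV they should open essentially no channels. I see no likely source of a layer difference approaching 100 μs.

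Finally, 200 pA through 10 MΩ produces a 2 mV error at peak. That is smaller during the fitted rise and again matched between groups.

I therefore expect the layer 5 fitted delay to be about 100 μs longer than the layer 2/3 delay, which sampling every 10 μs should readily resolve. Both values will include a similar instrumental offset of several tens of microseconds, which cancels in the comparison.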